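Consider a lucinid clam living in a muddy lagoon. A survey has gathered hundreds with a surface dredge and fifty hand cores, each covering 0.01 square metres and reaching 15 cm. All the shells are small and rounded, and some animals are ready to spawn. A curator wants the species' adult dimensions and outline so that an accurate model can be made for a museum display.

Most people would copy the biggest shell, reasoning that so many clams, some of them mature, must span the size range. But growth can continue after maturity, and a catch depends on the gear.

Let large clams have density D, and let p be the fraction within reach of the sampler. Over area A, the expected catch is DpA. If they are randomly scattered, the probability of catching none is exp(−DpA). Setting this to 0.05 gives DpA ≈ 3, so the 95% upper limit on reachable density, Dp, is about 3/A.

The cores total 0.5 square metres, which leaves room for six reachable large clams per square metre, or more if they are clumped. The number of small clams never enters the formula. Moreover, if p is near zero, as it may be for the dredge, extra area hardly helps. The sampling must gain depth as well as area, which leads to these steps.

1. Group the lengths by gear and record area, penetration and sieved depth, applying 3/A only to the layers examined.
2. Give priority to deep, bulky samples. Dig and sieve broad plots layer by layer, and search older deep-dredged collections, including shells bearing other names.
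3. Graph proportions against length across a growth series. A trend that persists through the biggest shells means their outline cannot be assumed final.
4. Connect large and small clams through DNA or the prodissoconch, which later growth does not reshape.
5. State greatest observed length and spawning length separately. Without deep samples, label the model as the largest specimen collected, with full-grown size and shape still unknown.

The argument shows only what could be missed. Since p is unknown, it yields no corrected size, and its field support comes from a few observations on thyasirids whose cause is untested. If extensive deep digging gives the same upper length, the curator has good grounds for presenting a small species.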